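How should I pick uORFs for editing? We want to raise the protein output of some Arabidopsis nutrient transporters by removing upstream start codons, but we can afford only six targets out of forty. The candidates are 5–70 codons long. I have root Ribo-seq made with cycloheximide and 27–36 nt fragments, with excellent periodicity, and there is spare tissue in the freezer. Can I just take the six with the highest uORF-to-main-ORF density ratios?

**Best answer:** Sorting by that ratio is the standard approach, but your gel window may push the shortest uORFs too far down the ranking. It excludes the 21–25 nt footprints of ribosomes with empty A-sites. These survive cycloheximide and can be enriched at starts, early codons and stops, which make up nearly all of a short uORF. Good periodicity cannot reveal their absence.

Before ordering guides, make libraries from your spare roots with a 20–38 nt cut. Confirm that the short reads are periodic and share 5′ ends with long reads at stop codons. Then rank the candidates twice by their per-codon density ratios, once with long reads and once with both classes. If the top six change consistently across replicates, use the combined ranking.

They may hardly change. Short footprints are usually a minority, although they can reach about half, and their positional pattern rests largely on one lab, with mixed findings elsewhere. Your own comparison is therefore worth more than a borrowed multiplier. Finally, test the finalists in reporters, since occupancy alone does not prove repression.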